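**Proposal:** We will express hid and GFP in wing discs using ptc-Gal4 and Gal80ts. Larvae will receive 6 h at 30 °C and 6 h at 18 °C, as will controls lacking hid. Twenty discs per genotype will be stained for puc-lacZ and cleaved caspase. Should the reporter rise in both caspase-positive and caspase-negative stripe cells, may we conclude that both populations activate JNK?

**Review:** Whenever treated cells are classified by staining, I ask whether the treatment could erase the stain and distort the categories. Isolated neutrophils, for instance, release the enzyme that some analysers identify them by, and pass for monocytes.

In discs, the corresponding error requires cells to be far into apoptosis when fixed. After a 16 h pulse and recovery, dying cells have lost much of their puc-lacZ, probably as a consequence of dying, and survivors appear to be the sole responders.

The proposed pulse lasts only 6 h, and the 6 h recovery gives the reporter the time it needs to appear. This is the window in which puc-lacZ is visible in both populations. A rise over controls would support the stated conclusion, and I recommend proceeding unchanged.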